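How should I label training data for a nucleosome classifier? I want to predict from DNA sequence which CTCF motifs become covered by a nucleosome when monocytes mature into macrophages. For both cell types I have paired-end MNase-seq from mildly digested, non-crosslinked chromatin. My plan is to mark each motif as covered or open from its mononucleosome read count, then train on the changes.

Your "covered" label could capture bound CTCF, whose sites can yield roughly 122–137 bp fragments in mild native digests, overlapping ordinary mononucleosome filters. Keep those as an unassigned central feature, and map neighbouring nucleosomes with 162–188 bp, skipping the 147 bp class. Different labs get different answers, so confirm the boundaries by plotting insert size against position around bound motifs.

A long-fragment gap doesn't establish "open" either, because the short class may contain fragile nucleosomes. Assign labels only after CTCF ChIP in both cell types and H3 ChIP following mild and heavier digestion.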